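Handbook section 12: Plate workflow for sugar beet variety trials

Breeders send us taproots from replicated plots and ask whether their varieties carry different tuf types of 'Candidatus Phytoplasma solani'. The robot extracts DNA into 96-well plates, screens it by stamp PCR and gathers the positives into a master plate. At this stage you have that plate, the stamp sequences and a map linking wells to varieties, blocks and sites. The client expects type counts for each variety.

The customary single nested PCR and HpaII digest can leave close to half of infected taproots untyped, and it merges tuf-d with tuf-b. Schedule a rescue plate and two digest plates from the start.

1. Run Tuf1f/Tuf1r, starting with 20 ng DNA and 0.4 µM of each primer in 25 µL. Carry 1 µL of a 1:30 dilution into the fTufAy/rTufAy round.
2. Look for a product of about 940 bp on 1% agarose. Flag blank and very faint wells, since neither will give a readable digest.
3. Have the robot pick the flagged extracts from the master plate. Amplify with fusAF1/tufBR1, then semi-nest with fusAF2/tufBR1. This step matters most, as it can bring coverage close to complete, so do it before repeats or re-extraction. If annealing temperatures are unknown, run a gradient on a known positive.
4. Split every product between HpaII at 37°C and TaiI at 65°C. TaiI reveals tuf-d, which may be the commonest type in beet.
5. Resolve the digests on 8% polyacrylamide. Include tuf-a, tuf-b and tuf-d references for each primer system, because product lengths differ.
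6. Sequence to divide tuf-b1 from tuf-b2. Start with tuf-b wells whose stamp sequence lies in the nettle-associated tuf-a cluster, as these are likely tuf-b2 candidates.
7. Verify calls by sequencing each multilocus genotype and random wells from every site, trimming longer reads to the fTufAy/rTufAy region. Recheck tuf-d paired with anything but STOL, its expected stamp partner.
8. Report the number typed by each system. Keep double failures as partial genotypes, since they may hold stamp diversity found nowhere else on the plate.

Evidence for the recovery rate is limited, the cause of failure is unknown, and diluting or cleaning extracts remains an untested alternative. Try the rescue primers on a subset before adopting them as the sole assay.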